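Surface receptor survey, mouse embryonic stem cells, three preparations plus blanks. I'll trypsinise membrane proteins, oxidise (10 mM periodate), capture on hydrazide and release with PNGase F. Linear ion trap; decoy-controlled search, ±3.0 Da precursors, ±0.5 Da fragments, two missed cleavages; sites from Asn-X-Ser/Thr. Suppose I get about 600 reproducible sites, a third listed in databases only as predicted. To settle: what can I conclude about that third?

Those roughly 200 sites, provided they are absent from the blanks, would now have experimental evidence of N-glycosylation in mouse embryonic stem cells. I can report them on the same footing as the other 400.

The confidence comes from several requirements being met together. Periodate and hydrazide attach peptides covalently through their sugars, so other peptides can be washed away. PNGase F then releases those held by an N-linked glycan. Each identification must also contain Asn-X-Ser/Thr, pass the decoy threshold and recur across preparations. None of these steps depends on whether a database lists the site as known or predicted.

Could the ion trap put the sites in the wrong place? Release converts the glycosylated Asn to Asp, adding 0.98 Da, which a ±3.0 Da precursor window cannot discriminate. For that to undermine the list, many peptides would need to offer more than one candidate position. However, sequons occur very roughly once per hundred residues in extracellular domains, and identified tryptic peptides are typically 10 to 25 residues long. Even allowing for clustering, most captured peptides will have just one, so the capture chemistry and sequence locate the site without the precursor shift. In the minority with two, singly charged fragments from cleavage between the sequons can often settle it at ±0.5 Da. I'll mark any unresolved ones as ambiguous, which should trim the count only modestly.

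The claim for each site is that at least some copies of the protein carry a glycan there, since enrichment discards the unmodified copies. I'll list them as previously predicted, now experimentally supported N-glycosylation sites, giving the protein, residue and peptide for each. For membrane-spanning receptors, each site also places that segment on the extracellular or luminal side.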